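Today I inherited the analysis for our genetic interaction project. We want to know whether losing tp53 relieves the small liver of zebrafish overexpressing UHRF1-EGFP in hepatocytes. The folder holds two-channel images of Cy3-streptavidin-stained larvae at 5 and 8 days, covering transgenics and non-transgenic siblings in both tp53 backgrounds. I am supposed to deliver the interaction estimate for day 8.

Before fitting anything, I need areas that mean the same thing in all four groups. Streptavidin reports endogenous biotin, and UHRF1 livers stop staining by day 7 although they are still there. If tp53 loss preserved staining, red outlines could give me an interaction without any extra growth. Removing dark livers could empty a group.

I should therefore measure both transgenic groups by EGFP and both sibling groups by Cy3. To justify that, I will independently trace day 5 transgenic left lobes in each channel, in each background, and take d = ln(EGFP area / Cy3 area). I need exp(mean d), including its confidence interval, near one relative to the expected effect, with no drift across sizes. Failing that, we need sections or an independent reporter in all groups.

Then I can model log projected area against transgene, tp53 genotype and their interaction. I am only assuming agreement at day 8, and EGFP could be silenced, so I will request some anatomical checks. I will list the labels used and tabulate staining loss separately.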